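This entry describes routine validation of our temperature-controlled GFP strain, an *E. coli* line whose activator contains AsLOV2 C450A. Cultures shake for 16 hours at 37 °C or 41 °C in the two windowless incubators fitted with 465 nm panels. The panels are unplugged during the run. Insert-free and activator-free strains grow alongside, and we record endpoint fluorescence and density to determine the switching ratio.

Endpoint GFP reflects the activator's behavior over hours of growth, so the lighting during those hours is what counts. Overnight blue light at about 6 W/m² can inactivate a hybrid despite C450A. Here the panels are unplugged and the incubators have no windows, so the standard thermal analysis applies.

1. Confirm the culture temperatures, because a few degrees can change output substantially.
2. Sample on the open bench and read promptly. A moment of room light will scarcely affect the GFP already made.
3. Divide fluorescence by density, since growth may differ between the incubators.
4. Divide the normalized 37 °C value by the normalized 41 °C value to obtain fold repression. Both come from dark cultures and can be compared directly.
5. Check that the warm hybrid approaches the activator-free background while the insert-free strain remains bright. This separates switching from a general effect of heat on expression.
6. Record the ratio as the thermal response. No extra shielding or light control is needed.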